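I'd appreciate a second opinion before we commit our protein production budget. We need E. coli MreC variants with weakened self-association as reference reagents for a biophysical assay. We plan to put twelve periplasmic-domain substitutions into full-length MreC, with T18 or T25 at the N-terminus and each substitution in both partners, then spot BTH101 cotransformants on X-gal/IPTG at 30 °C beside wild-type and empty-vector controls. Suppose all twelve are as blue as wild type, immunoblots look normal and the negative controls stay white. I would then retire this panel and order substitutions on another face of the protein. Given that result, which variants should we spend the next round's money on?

The property wanted is weaker direct association between MreC molecules, whereas blue colour reports that T18 and T25 come close enough to make cyclic AMP. Normal immunoblots argue against differences in abundance, and white empty-vector controls exclude spontaneous complementation. Neither shows that the colour depends on the periplasmic contact being mutated.

For full-length MreC in E. coli, that dependence is doubtful. BTH101 retains its own MreC and the rest of the elongation machinery, including MreD, RodZ and PBP2. Two mutant fusions could be recruited into the same assembly and complement even if their direct affinity were much reduced. Putting the substitution in both partners does not remove these native bridges. The fusions also keep their membrane anchors and any unaffected self-association surfaces, and confinement to the membrane raises their effective concentration.

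X-gal spots saturate readily as well. Quantitative beta-galactosidase measurements could address saturation, but they would not distinguish direct binding from bridging. Since the panel includes no MreC variant known to associate weakly, twelve blue spots could mean either twelve harmless substitutions or an assay unable to see the desired defect. Substitutions on another face could give the same ambiguous result.

The next round's money should go to the existing twelve variants. The risk of false negatives is substantial, although that does not establish that any of them is weakened. Produce them as soluble periplasmic constructs without the membrane anchor, starting with wild type and the three or four with the strongest structural rationale. Establish a concentration range in which wild type measurably associates, then compare the variants across it by analytical ultracentrifugation or size exclusion with light scattering. Another face becomes worth buying only if the panel also behaves like wild type in that direct measurement.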